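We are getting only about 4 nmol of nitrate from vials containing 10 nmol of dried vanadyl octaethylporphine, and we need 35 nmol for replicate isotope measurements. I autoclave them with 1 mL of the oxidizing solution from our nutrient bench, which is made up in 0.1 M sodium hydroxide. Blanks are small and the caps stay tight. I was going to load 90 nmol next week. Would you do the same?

Keep the 10 nmol and change the solution to 0.05 M potassium persulfate in 0.5 M NaOH (1.35 g and 2.0 g per 100 mL). That much persulfate consumes about 0.1 M hydroxide as it decomposes, so your present base probably runs out, and extra pigment would not fix that. After 55 minutes at 120°C, expect nearly 40 nmol, with no ultraviolet pretreatment. The explanation is unproven and the evidence comes from pure standards alone, so verify yield and δ15N against irradiated splits before making this routine.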